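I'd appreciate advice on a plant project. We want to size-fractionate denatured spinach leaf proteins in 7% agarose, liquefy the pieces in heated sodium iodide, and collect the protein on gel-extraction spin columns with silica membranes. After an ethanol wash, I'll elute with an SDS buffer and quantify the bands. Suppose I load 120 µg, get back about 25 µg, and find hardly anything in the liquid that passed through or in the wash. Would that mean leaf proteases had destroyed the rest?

It would not establish proteolysis. Total *E. coli* protein shows the same pattern when dissolved in iodide without reductant, probably because it sticks to the silica and fails to elute. There, a thiol in the dissolving buffer substantially improves recovery. Treat this as a risk to check in spinach before you spend time on inhibitors or stronger binding conditions.

1. Set aside some input and divide one gel sample into four equal portions.
2. Give each portion ten volumes of 7.5 M NaI and four of 3.75 M NaCl, for final concentrations of 5 M and 1 M. Your agarose will then be safely under 0.8%.
3. Add 1% β-mercaptoethanol or DTT to the first portion before heating. This is the treatment to back. Give the second the same amount after melting and cooling, give the third reductant only in its eluent, and give the fourth none.
4. Load each melted portion on its own column and rinse with absolute ethanol, since a 70% wash can carry protein away. Keep all the liquids.
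5. Elute every column with 0.1% SDS in 20 mM Tris-HCl, pH 8.0.
6. Boil each used membrane in reducing SDS sample buffer. Run these extracts, the eluates and the desalted waste fractions beside the input.

Extra protein from the fourth membrane would confirm an elution failure, though an empty lane would leave that possibility open. Look at the small proteins separately, since they may remain weak even with thiol.

If only the first portion improves, the protein needs protection during melting, so always add reductant beforehand. If both later additions do just as well, timing is not critical and you can choose the convenient one. If all four are equally poor, reductant is not your limit, and you should move on to other losses, including degradation. Run this comparison before committing your main leaf samples.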